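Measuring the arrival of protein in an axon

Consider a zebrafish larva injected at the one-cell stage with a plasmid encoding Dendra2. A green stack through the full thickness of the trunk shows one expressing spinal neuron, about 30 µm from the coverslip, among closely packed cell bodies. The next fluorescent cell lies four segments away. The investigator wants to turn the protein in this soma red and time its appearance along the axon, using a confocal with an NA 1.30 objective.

Convert the soma with the standard 405 nm laser. Violet light acts throughout its illumination cone, which becomes a problem when other Dendra2-expressing cells lie above or below the target. In that setting, primed conversion with simultaneous weak blue and strong red light is useful for restricting the depth of the mark. Here, the stack shows no other expressing cell near the beam. The surrounding cells are crowded, but they have no Dendra2 to convert. A brief violet exposure is therefore selective, and its speed gives the measurement a clear starting time.

1. Anesthetize the larva and mount it in low-melting agarose, so that the soma stays still during exposure.
2. Locate the neuron with dim blue light. Record green and red baseline images of the soma and axon, using about 559 nm to excite the red form.
3. Focus on the middle of the soma and draw a small region inside it, away from the point where the axon leaves.
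4. Scan that region with a short, low-power 405 nm exposure and note the time. Suitable doses vary between microscopes, so establish yours beforehand on spare larvae, choosing the smallest that gives a clear red signal.
5. Image immediately to confirm conversion and record the starting distribution of red protein.
6. Image the axon at regular intervals with unchanged settings. Sample frequently at first, and continue for a few hours if distant branches matter.
7. At each chosen distance from the soma, subtract the baseline red signal and plot the remainder against time. Define arrival by the same threshold above background at every position.

Finally, inspect the neuron for swelling or beading of the axon, which can indicate light damage. If it looks healthy, the spreading red signal can be read as protein moving out from that one soma.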